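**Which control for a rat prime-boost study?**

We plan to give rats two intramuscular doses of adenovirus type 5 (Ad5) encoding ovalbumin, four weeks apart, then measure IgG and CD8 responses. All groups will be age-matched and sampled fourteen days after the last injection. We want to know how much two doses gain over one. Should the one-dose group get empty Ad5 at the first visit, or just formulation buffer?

**Best answer**

People usually worry about catching the groups at different stages of the response, but your common sampling day takes care of timing.

Look instead at the control that meets the delivery vehicle before that vehicle has to deliver anything. Animals remember carriers as well as cargo, so an apparently blank treatment can hinder the real one that follows.

Rats given empty Ad5 could be immune to the vector by the time their only ovalbumin dose arrives. You would underestimate what one dose does and credit the shortfall to priming. In mice, prior Ad5 usually reduces or abolishes antibody and CD8 responses to an encoded antigen, although antibodies occasionally rise. Labs' results are mixed even there, so in rats this is a suspicion to test.

Choose buffer then vaccine as your primary comparator, because empty vector can't be assumed neutral. Keep empty vector then vaccine as an additional group, matching particle dose, route and timing, and confirm exposure by measuring anti-Ad5 antibodies. Using mean log titers, subtract the buffer-first value from the two-dose value to get the prime's benefit. Then compare empty-first with buffer-first, using two-sided tests and confidence intervals, once for IgG and once for CD8 cells.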